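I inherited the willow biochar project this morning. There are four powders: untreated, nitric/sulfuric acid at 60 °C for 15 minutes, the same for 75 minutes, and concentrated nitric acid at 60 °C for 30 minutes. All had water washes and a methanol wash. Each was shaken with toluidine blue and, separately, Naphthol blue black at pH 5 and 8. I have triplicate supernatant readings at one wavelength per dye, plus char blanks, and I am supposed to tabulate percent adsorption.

I can only turn those readings into concentrations if the dye left in solution absorbs as it does in the standards. I doubt that most for the nitric acid and 75-minute powders. Heavily oxidized char can give off brown fragments despite all that washing, and they appear to bind either dye, moving its band roughly 35 nm redward. I would be reading the side of the band and counting the lost signal as adsorption. The blanks won't rescue me, since they account only for the brown color.

So the table stays empty while I work through each powder, dye and pH.

1. I'll shake the powder in plain buffer with the original loading and timing, then spin it down. A brown tint will put me on guard.
2. I'll take complete spectra of that leachate, a fresh test supernatant and dye that never met char. With the leachate subtracted, I need the same peak position and band shape as the control, within the spread of my triplicates. This matters most, because the existing readings cannot distinguish a smaller band from a displaced one.
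3. I'll also dose solid-free leachate with known dye concentrations and compare it, blank-corrected, with standards in buffer. Any mismatch must arise without the bulk powder. This control is logical but unproven, and the binding explanation is itself an inference.
4. If shape and response are preserved, I'll enter 100 × (C0 − Cf)/C0, taking C0 from the dye control and Cf from the supernatant.
5. If the peak has moved, I'll describe the leaching and displacement, write that this assay cannot quantify adsorption, and leave the powder unranked. I won't chase the new maximum, since free and bound dye need not absorb equally. A number would take separately validated chromatography or extraction from the solid.

If we make more, I'll suggest peroxide/sulfuric acid, or nitric/sulfuric acid for no more than 30 minutes at no more than 60 °C. Those limits rest on little evidence, so even the 15-minute powder gets scanned.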